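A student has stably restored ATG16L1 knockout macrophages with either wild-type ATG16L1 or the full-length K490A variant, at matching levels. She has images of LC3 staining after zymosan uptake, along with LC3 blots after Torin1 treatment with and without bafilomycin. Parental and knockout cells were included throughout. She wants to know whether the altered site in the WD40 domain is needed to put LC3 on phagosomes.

**1. What is the usual approach, and where is it flawed?**

One compares mutant with wild type and credits any lost function to the altered site. That fails when a mutation disables distant parts of the protein. The seven WD40 repeats of ATG16L1 form a closed propeller, and deleting one can nearly abolish canonical LC3 lipidation and prevent FIP200 binding even though the binding site remains. Removing the whole domain is milder, although it can delay induction by hours and suppress basal turnover.

**2. Does that flaw affect this experiment?**

It does not. Her variant is full length, with one substitution and all seven repeats, so there is no incomplete propeller. K490A is the preferred way to impair single-membrane lipidation while sparing the Torin1 response. She can make the ordinary comparison.

**3. How should she carry it out?**

She should first confirm that the wild-type rescue behaves like parental cells, because excess ATG16L1 can inhibit autophagy. Next, with the images blinded, she should divide the number of LC3-positive phagosomes by the total number of phagosomes in each line. The knockout sets the background, and independent experiments serve as the replicates.

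She should then normalize each LC3-II band to its loading control and calculate flux as the value with bafilomycin minus the value without it. Laboratories report mixed results on how much canonical autophagy depends on this domain, so these blots are her check on what holds in macrophages.

Finally, she should read the two measurements together. If K490A lowers the fraction of LC3-positive phagosomes while Torin1-induced flux matches the wild-type rescue, she can conclude that the site is needed for efficient lipidation on phagosomes.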